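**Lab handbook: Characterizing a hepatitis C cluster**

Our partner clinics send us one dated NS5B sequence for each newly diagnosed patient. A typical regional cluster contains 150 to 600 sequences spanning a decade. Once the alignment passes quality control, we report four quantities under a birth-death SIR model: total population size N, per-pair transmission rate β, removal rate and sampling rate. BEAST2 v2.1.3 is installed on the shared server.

1. **Use BEAST2 for removal and sampling rates.** It estimates these well. With default priors, however, N tends to come out about fivefold high and β about tenfold low. Neither convergence nor movement away from the priors excludes this, and fixing the topology does not cure it.

2. **Estimate N and β again by approximate Bayesian computation.** The tree-shape kernel procedure below generally recovers them much better, although it is less accurate for removal and sampling.

3. **Prepare the target.** Infer a bifurcating maximum-likelihood tree, then root and time-scale it from collection dates so that branches represent time.

4. **Simulate about ten trees per proposal.** Prune each randomly to the cluster's tip count so that sizes match.

5. **Standardize every tree.** Ladderize it and divide its branch lengths by their mean, removing arbitrary differences in orientation and scale.

6. **Measure similarity.** For K, total Δ = λ·exp(−d²/σ)(1 + Δleft)(1 + Δright) across all internal-node pairs, one node from each tree. Begin with λ = 0.35 and σ = 2. The term d² is the summed squared difference between corresponding child branch lengths, and Δ is zero for tips or unlike child configurations. Imbalance statistics carry much less information.

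7. **Normalize and average.** Take k as the mean of K(A,B)/√[K(A,A)K(B,B)] across simulations, so one lucky tree cannot stall the chain.

8. **Run about 10,000 steps.** Accept with probability min(1, exp[2(k_new − k_old)/τ]), including prior and proposal ratios unless priors are uniform and proposals symmetric. Set τ = 0.01 + 0.01·exp(−0.0025t) at step t, lowering it if scores barely vary. Doubling the tips quadruples kernel cost.

9. **Plot N against β.** Similar βN, with BEAST2 giving larger N and smaller β, fits the bias.

10. **Validate both pipelines on simulated alignments like ours.** Evidence is limited and differs between labs, so never apply fixed corrections.

11. **Record the assumptions.** The estimates depend on homogeneous mixing, constant sampling, no transmission after sampling, and branching at transmission times.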